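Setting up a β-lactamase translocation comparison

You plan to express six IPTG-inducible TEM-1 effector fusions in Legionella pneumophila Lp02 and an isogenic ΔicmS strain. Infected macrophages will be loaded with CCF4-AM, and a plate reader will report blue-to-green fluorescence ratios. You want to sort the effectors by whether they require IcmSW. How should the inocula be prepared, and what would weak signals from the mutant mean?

With post-exponential inocula, weak signals would be ambiguous. The Dot/Icm coupling protein DotL drops in stationary ΔicmS cells while holding steady in wild type, so equally old cultures differ in more than the adaptor. This happens in the broth, whichever reporter you use, and an independent effector may look dependent.

To prevent it, start induction in early exponential phase and collect both strains about 2.5 hours later, in late exponential phase by your own growth curve. Put three controls on each plate: RalF for independence, SdeA for dependence and a secretion-deficient strain for background. Confirm by immunoblot that each fusion is equally abundant in the two strains.

Keeping readings below saturation, subtract the background ratio from the mutant and wild-type ratios, then divide the mutant value by the wild-type value. RalF should come out close to one, with SdeA well below it.

If RalF is low, hold the plate's results and examine DotL levels, viability and strain identity. If both controls behave, score the fusions with strongly reduced export as adaptor dependent.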